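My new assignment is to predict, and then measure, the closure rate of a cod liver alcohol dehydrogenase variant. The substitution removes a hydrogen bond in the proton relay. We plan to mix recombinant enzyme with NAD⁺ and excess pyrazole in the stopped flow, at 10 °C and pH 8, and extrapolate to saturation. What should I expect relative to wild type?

I notice that the substitution has two routes to my number: through the motion itself, and through the reaction that reveals it. Whenever the second route is open, the signal can shift with no change in the thing supposedly measured. Anti-androgens can brighten a viability dye in prostate cancer cultures without adding any cells, apparently because each cell processes more of it.

What my enzyme must process is bound pyrazole, which deprotonates and forms an adduct. A weakened relay should hinder that, so I expect a lower limiting rate, probably with perfectly tidy traces, even if closure is untouched. I can't predict the size, or be sure that it happens in the fish enzyme. Extrapolating to infinite pyrazole won't tell me, because a first-order step after binding survives the extrapolation.

I'll check that tryptophan fluorescence responds in this protein, exciting at 295 nm, then compare pyrazole with caprate and trifluoroethanol, starting the latter at 4–30 mM. Both enzymes will get the same NAD⁺ and trap series. Closure ahead of trapping cannot depend on which trap comes next, so a real closing defect should appear with all three. If only pyrazole shows a large loss, I'll assign it to trap chemistry and fit the fastest trap's progress curves globally for my closure estimate.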